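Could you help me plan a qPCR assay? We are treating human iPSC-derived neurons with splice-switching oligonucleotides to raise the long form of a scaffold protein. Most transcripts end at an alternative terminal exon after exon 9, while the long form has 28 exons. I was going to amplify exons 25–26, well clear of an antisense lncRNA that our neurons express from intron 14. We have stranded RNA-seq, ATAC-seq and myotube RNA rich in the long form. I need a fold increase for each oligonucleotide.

Move your forward primer upstream of the intron 14 promoter. Such promoters can fire both ways, making a sense RNA whose unannotated first exon splices onto the host's remaining exons. Exons 25–26 would count that RNA too, inflating the baseline and making a good oligonucleotide look weak. The products would be identical, so melt curves, amplicon sequencing and strand-specific reverse transcription would not help. This RNA is known from mouse cardiac Trdn, and your locus needs its own check.

1. Locate the short form's terminal exon, and use your ATAC-seq to position the antisense promoter. Work from coordinates, because exon numbers vary between annotations.
2. Inspect the neuronal sense-strand reads for coverage resuming beside that promoter and a new exon joining the host. Treat every later exon as shared. If coverage is too thin to tell, assume the same.
3. Amplify from shared exon 9 into long-form exon 10, excluding the short form's terminal sequence. Alternatively, amplify from exon 14 into exon 15, which also shows that transcription passed the promoter.
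4. Make the product depend on splicing, since antisense transcription can run beyond its annotation.
5. Run the new pair alongside exons 25–26 with equal RNA input. For each, calculate Q = E^(Cq of myotubes − Cq of neurons), where E is the amplification factor per cycle. A distal Q far above the upstream Q suggests internal initiation. Good performance in myotubes alone cannot exclude this, because the promoter may be silent there.
6. Confirm any internal start with 5′ RACE or a primer in the new exon.
7. Normalize the upstream Q to stable reference genes, then divide treated by control to rank your oligonucleotides.
8. Check protein size by western blot. Upstream junctions can also detect intermediate isoforms, so a full-length claim needs protein data, long-range PCR or long reads.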